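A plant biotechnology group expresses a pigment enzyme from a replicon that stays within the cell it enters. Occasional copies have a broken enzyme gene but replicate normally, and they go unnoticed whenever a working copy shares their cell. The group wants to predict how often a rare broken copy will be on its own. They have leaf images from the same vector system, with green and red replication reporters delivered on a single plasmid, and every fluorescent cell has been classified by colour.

The prediction depends on the mean number of founders, λ, which can be derived from how cells acquire their colours.

1. Assume that founders arise independently, in Poisson numbers, and that a share p are green. Leave p unknown, because replicons delivered together need not start replicating equally often. The colour means are λg = pλ and λr = (1 − p)λ.

2. A cell lacks green with probability a = exp(−λg) and lacks red with probability b = exp(−λr). The expected green-only, red-only and double counts, G, R and B, are thus proportional to (1 − a)b, a(1 − b) and (1 − a)(1 − b).

3. Dividing gives B/R = (1 − a)/a = exp(λg) − 1. Hence λg = ln(1 + B/R), and by symmetry λr = ln(1 + B/G). Dark cells need not be counted.

4. It follows that λ = λg + λr and p = λg/λ.

5. Under the Poisson model, the number of other founders accompanying any given founder also has mean λ. A rare broken copy is therefore alone with probability exp(−λ).

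6. Only when a = b does the double fraction, f = B/(G + R + B), reduce to tanh(λ/4). Any imbalance lowers f at the same λ, so the shortcut λ = 4 artanh(f) undercounts founders and overpredicts isolation.

To see the size of the error, imagine G = 40, R = 560 and B = 400. Then λg = 0.54, λr = 2.40 and λ = 2.94, so about 5% of broken copies are alone. The shortcut gives λ = 1.69 and predicts 18%, over three times as many.

Calculate each repeat separately and bootstrap whole plants through to the final probability. An empty single-colour class leaves λ without a finite upper bound. Since two parameters fit three categories exactly, a good fit proves nothing, so compare estimates across doses and construct designs.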